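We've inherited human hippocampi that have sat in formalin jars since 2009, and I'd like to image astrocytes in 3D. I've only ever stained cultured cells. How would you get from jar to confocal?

I'd cut 50 µm vibratome sections and stain them free-floating for GFAP. Unlike cultured cells, this tissue needs days of incubation and autofluorescence control, so practice on one specimen first.

In a fume hood, cut a 5 mm slab across the long axis, then wash it in several changes of PBS over two days. Remove the meninges, embed in 4% agarose and section. Move sections between wells with a paintbrush.

To reduce autofluorescence, leave sections in PBS under a culture hood's UV lamp for 18 to 24 hours. Block for two hours in 5% donkey serum with 0.3% Triton. Incubate in rabbit anti-GFAP, trying 1:500 and 1:1000, for three days rocking at 4°C in blocking buffer with 0.02% azide. Wash three times for an hour, then add Alexa 647 secondary at 1:500 with DAPI overnight. Far red avoids much of the autofluorescence. Include a control without primary.

Wash again, quench remaining lipofuscin with TrueBlack, avoid detergent afterward, and mount with a spacer. Collect stacks with a 40x or 63x immersion objective at 0.3 to 0.5 µm steps, checking that the middle is labeled.

If staining is weak or superficial, repeat with one or two extra three day rounds of fresh primary, since one dose may not penetrate such crosslinked tissue. Failing that, retrieve before blocking in Tris-EDTA, pH 9, at 80°C for 30 minutes and let sections cool, or try another GFAP antibody. GFAP shows only the main branches, and human astrocytes outspan these sections, so for fuller arbors try 100 µm with three primary and two secondary rounds, or move to 200 to 300 µm slices with CUBIC clearing and longer incubations.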